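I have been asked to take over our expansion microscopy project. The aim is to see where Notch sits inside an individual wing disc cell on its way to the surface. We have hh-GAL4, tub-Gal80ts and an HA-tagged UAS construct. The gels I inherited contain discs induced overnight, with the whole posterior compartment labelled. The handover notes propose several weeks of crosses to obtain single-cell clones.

I may not need clones. Two hours at 29 °C can already label scattered single cells, with new Notch still in endoplasmic reticulum puncta around the nucleus. Overnight induction loses both that isolation and that early stage.

I will warm larvae for two hours, fix some, and chase the others at 18 °C for one, two and four hours. Expansion dilutes signal, so I will first check unexpanded discs at high magnification, through their whole depth, with Calnexin. The timing is only a starting estimate. If neighbours merge I will shorten it, and if nothing shows I will extend it.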